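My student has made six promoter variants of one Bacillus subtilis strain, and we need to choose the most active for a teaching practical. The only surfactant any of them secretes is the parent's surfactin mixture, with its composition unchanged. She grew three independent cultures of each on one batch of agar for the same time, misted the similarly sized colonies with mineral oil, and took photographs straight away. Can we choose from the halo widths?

Yes, go ahead with the halos. They can mislead when strains make chemically different surfactants, as staphylococci with different phenol-soluble modulins do. A molecule that travels readily may then give a wider zone than one that remains by the colony, and you would also need to compare how drops of colony extract spread. Your variants all release the same surfactin mixture, so that source of bias is absent.

Have your student calibrate each photograph and measure the gap between the colony margin and the outer halo boundary at several fixed angles. She should average those readings within each colony, then calculate a mean and standard deviation from the three cultures of each variant. Plot the individual culture values and sort the variants by their means.

Pick the variant with the widest halo. If the leaders differ by no more than replicate error, call them tied and use whichever grows most dependably for the class. Describe the result as relative surfactant activity, because these widths do not give a surfactin concentration.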